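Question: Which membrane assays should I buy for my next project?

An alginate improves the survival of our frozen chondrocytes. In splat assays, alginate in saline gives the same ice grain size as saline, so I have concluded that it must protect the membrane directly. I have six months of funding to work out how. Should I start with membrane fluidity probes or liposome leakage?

Best answer: Most people would order the fluidity probes, but your reason for abandoning ice is incomplete. A polymer that does nothing in saline can still slow recrystallization once cells are present. This has little evidence across systems, so check yours before spending.

Rerun your two solutions beside washed chondrocytes with and without alginate, both at your freezing density. For each pair, divide grain size with alginate by grain size without it. If the chondrocyte ratio falls clearly below one and below the saline ratio, keep ice inhibition in your project as a possible contributor.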